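A hasty reader of the label "95% ethanol, room temperature" would write off a years-old spider as a source of RNA. Yet such specimens can supply thousands of coding sequences. Dehydration probably slows breakdown, and overlapping scraps are enough for assembly. In general, what a method reads can outlast apparently ruinous treatment, making workarounds unnecessary.

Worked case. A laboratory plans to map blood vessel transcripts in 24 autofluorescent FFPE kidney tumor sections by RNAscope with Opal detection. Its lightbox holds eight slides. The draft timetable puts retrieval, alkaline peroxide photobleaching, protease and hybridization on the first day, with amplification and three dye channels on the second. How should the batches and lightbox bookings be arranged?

This timetable contains a workaround, much like collecting fresh spiders: it keeps the probes away from a treatment presumed fatal to them. Yet assembled amplification trees, like the spider's RNA fragments, remain readable. Unlike fresh collecting, this workaround also harms the data. Early bleaching impairs staining, probably by degrading RNA, so every batch would tend to miss positive vessel cells.

Book the lightbox for the second day, after AMP3 and before the first HRP reagent and fluorophore. Stagger three batches of eight, allowing each 30 minutes in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS, plus thorough rinses. Since some loss remains possible, reserve an earlier run to compare positive control counts with and without bleach, and shorten the exposure if they drop.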